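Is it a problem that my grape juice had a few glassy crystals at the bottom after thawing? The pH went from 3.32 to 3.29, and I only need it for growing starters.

No, your juice is fine for starters. The crystals are almost certainly potassium bitartrate (cream of tartar), which commonly comes out of grape juice on freezing. That lowers the pH slightly in juice as acidic as yours, and a shift of 0.03 won't bother the yeast.

Thaw it completely and mix well, since sugar concentrates at the bottom during freezing and thawing. Then let the crystals settle, pour off the juice and prepare your starters as usual.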